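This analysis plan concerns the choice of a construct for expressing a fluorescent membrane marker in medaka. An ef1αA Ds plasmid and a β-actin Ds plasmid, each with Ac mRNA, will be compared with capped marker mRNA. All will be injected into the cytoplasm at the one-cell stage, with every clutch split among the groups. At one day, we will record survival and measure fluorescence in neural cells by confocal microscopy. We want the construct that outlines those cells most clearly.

The signal in these images arises when injected material is inherited by embryonic cells and expressed within them. Protein made elsewhere in the egg adds nothing to it. Had the endpoint been activity in a whole-egg lysate, that outside protein would count, and a comparison confined to cytoplasm could miss the advantage of ef1αA in yolk. Our endpoint lies in neural tissue, which yolk-injected material reaches poorly, so standard cytoplasmic injection is appropriate.

We will image all groups at the same stage with identical settings, and score them blind to construct. For each embryo, we will calculate membrane intensity after subtracting the background of uninjected siblings, membrane-to-interior contrast, and the fraction of neural cells labeled. Cell measurements will be averaged within embryos.

Contrast will be the primary outcome, compared in a model with construct as a fixed effect and clutch as a block. We will report differences with confidence intervals, alongside survival and malformation rates. The construct with the best contrast and acceptable development will be adopted.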